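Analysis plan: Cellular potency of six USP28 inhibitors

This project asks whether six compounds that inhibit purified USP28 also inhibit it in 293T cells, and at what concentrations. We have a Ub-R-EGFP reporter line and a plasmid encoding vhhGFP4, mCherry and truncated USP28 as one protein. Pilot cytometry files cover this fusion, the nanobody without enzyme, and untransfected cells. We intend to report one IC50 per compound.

Green fluorescence accumulates whenever the reporter escapes degradation, whether through ubiquitin removal or through mere binding. A tightly tethered deubiquitinase can give nearly full rescue without catalysis, exceeding the nanobody-only control. Fitting dose responses with the pilot construct could therefore label potent compounds inactive.

We will first weaken the tether with the single vhhGFP4 substitution R35Q, keeping E103Q as a separate alternative. Each nanobody will be tested with active USP28, dead USP28 and no enzyme.

To correct for expression, we will bin cells logarithmically by mCherry and fit mean EGFP against mean mCherry with a four-parameter logistic curve. M is the mCherry level at which EGFP crosses a threshold set from untransfected cells, and relative activity is M(reference)/M(test).

We will adopt the variant that best separates active from dead enzyme while staying bright, provided that a validated inhibitor lowers its signal. Evidence for this approach covers few constructs, so these checks are mandatory.

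Stable pools will then receive dilution series for 20 hours. We will fit IC50 values to EGFP relative to untreated cells and use similarly tethered USP7 to flag nonspecific effects.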